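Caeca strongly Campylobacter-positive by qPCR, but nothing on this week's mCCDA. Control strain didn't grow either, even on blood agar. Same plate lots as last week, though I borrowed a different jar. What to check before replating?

Check the borrowed jar and its gas supply first. The control failing on blood agar too, with unchanged plate lots, points to the incubation conditions, so this week's negatives say nothing about the caeca.

1. The jar may have leaked. Look for a cracked lid, a missing or perished O-ring, a loose clamp or an open valve. Go back to the usual jar if possible.

2. The atmosphere may have been wrong. Campylobacter needs about 5% oxygen and 10% carbon dioxide. Confirm that the sachet was microaerobic, in date and matched to the volume, since a 2.5 litre sachet in a 3.5 litre jar leaves too much oxygen. Seal the jar immediately after opening the sachet. If it is gas-filled, check the mixture and programme.

3. The incubator may have drifted. Confirm 41.5°C with an independent thermometer, and allow a full 48 hours.

4. The control may have died, particularly if it came from an old plate. That wouldn't explain the caeca, but revive a fresh vial from −80°C so the next run is interpretable.

The quickest test is to put fresh control on blood agar and mCCDA in both jars, side by side. Growth only in the usual jar implicates the borrowed one. Failure in both points to the sachets, incubator or stock, while growth in both suggests a one-off sealing or sachet error.

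Don't wait for that result to replate, because viability falls during storage. Streak the caeca today into a proven jar or a gas pouch with its matching sachet, preferably using contents from an unopened caecum. Keep the remainder airtight at 4°C, and freeze some in broth with 15 to 20% glycerol at −80°C.

If the samples are more than a few days old, also enrich 1 in 10 in Bolton broth, microaerobically, for 4 to 6 hours at 37°C and then 44 hours at 41.5°C before plating. If the control grows but the caeca stay negative, get fresh samples, since qPCR also detects dead cells.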